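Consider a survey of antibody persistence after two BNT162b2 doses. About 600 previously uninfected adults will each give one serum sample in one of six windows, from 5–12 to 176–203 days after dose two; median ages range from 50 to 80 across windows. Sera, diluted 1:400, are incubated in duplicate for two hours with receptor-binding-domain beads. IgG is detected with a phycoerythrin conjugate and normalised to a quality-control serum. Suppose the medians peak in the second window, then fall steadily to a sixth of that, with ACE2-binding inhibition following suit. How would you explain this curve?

The first thing I would check is whether these windows can stand in for a time course. A persistence curve ideally follows the same people, so that their individual responsiveness cancels out. Yours uses different donors at each point, and their ages differ considerably. Older people generally make less antibody after two doses, and early vaccination of the elderly could have concentrated them in the late windows. To create your curve, though, age would have to account for a sixfold gap. A rough expectation between ages 50 and 80 is 1.5- to 2-fold, perhaps threefold in frail donors. Even the least favourable arrangement would leave a substantial decline, and age would also have to track the windows closely to mimic a steady fall.

I would also ask whether the assay suits these sera. Bead assays of this kind were largely established on convalescent samples and rely on signal remaining proportional to antibody. Recent vaccinees often have much higher concentrations, which may approach saturation at 1:400, and normalising to a control serum would not correct that. However, saturation would flatten the peak and understate the fall, so it cannot explain the decline. The parallel loss of ACE2 inhibition supports a real difference in functional antibody.

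I would therefore explain the curve as a normal recall response followed by waning. At 5–12 days, many donors are still building their response. IgG peaks over the next few weeks, then falls as short-lived plasmablasts disappear and their antibody clears with a half-life of about three weeks. Longer-lived plasma cells sustain a lower level, which is why the drop is sixfold rather than a hundredfold or more. Adjust for age to refine the size of the fall, and describe it as a population estimate. It does not imply an equal loss of memory cells or of protection against severe disease.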